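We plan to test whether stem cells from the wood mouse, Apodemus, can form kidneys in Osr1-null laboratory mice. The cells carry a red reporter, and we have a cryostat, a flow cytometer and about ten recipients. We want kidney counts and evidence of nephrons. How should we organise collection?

**Best answer:** You are starting a process that could undo its own result before you look. Blocking fat export through dynamin in fly guts does this: droplets accumulate within hours, then recede, possibly as uptake fails.

Foreign cells might similarly build a kidney and later kill its owner, leaving a false negative. With rat donors, rescue takes roughly 30–40% tail chimerism, and survival at that level ends around E14.5. For Apodemus, that is only grounds for suspicion.

Start at E13.5. Genotype the embryos, measure red tail cells by flow, and plot kidney number against that fraction. For nephrons, culture kidneys on filters for five to seven days. Shift collection later only if spare litters show that strong chimeras stay alive.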